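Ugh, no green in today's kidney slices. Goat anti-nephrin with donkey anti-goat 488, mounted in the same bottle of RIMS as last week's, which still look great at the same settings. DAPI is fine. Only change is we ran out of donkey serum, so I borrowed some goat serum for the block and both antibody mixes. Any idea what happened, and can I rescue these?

The goat serum is almost certainly the culprit. It is full of goat IgG, which soaked up your anti-goat secondary in the tube and left little to bind the nephrin antibody.

The slices are worth trying to rescue, because the primary is probably still bound. Wash out the RIMS, then give them a day or two in PBS with 0.1% Triton, rocking, with several changes. Block in 3% IgG-free BSA or 5% donkey serum, and repeat your usual secondary incubation with fresh antibody in that buffer. Avoid milk and ordinary BSA, since anti-goat antibodies cross-react with the bovine IgG they can contain. Fish gelatin is another safe option.

Try one slice first, and check it in PBS before clearing again. Crisp glomerular loops mean you can go ahead with the rest. If they are faint on a clean background, repeat the primary too. Diffuse green means that goat IgG from the block has stuck to the tissue, and longer washes may only partly remove it.

If that background hides the glomeruli, use a rabbit or guinea pig anti-nephrin with a far-red secondary cross-adsorbed against goat. If you have spare slices, start them alongside the rescue with a goat-free block, as they will be more trustworthy for any intensity comparison with last week's.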